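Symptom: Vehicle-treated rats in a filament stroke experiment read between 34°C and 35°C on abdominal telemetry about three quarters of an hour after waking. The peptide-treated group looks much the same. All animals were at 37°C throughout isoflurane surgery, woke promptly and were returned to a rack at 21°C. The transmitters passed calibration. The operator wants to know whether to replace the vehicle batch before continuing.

The likely cause is cooling after anesthesia, which needs no fault in the vehicle. Isoflurane clears rapidly, but thermoregulation can stay impaired, allowing a 2–3°C fall in an unheated cage. Stroke fever cannot be counted on to cancel it. Position cages half over a 37°C mat for about six hours, and follow telemetry through 24 hours. This dip is better documented without stroke, so check that warming removes it in your animals. Then retest the peptide at normal temperature, since equal cooling in both groups could still influence its effect.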